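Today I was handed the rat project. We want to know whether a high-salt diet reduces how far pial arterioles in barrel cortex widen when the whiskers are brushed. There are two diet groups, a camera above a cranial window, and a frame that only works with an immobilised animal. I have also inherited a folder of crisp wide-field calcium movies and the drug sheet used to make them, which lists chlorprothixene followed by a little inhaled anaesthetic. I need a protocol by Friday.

A rushed version of this job could declare salt harmless simply because neither group's arterioles moved. In mice, chlorprothixene can all but erase sensory dilation and leave wide-field calcium signals looking healthy. My inherited movies therefore tell me little about the vessels.

I will cross that drug off entirely, since its effect may persist alongside the gas. My starting point is a short induction followed by about 1% isoflurane for both diets, provided the rats stay adequately anaesthetised. I expect a delayed but intact or bigger response. Going past about 1.5% reportedly blunts it.

I am borrowing from limited mouse auditory work, with mixed findings between labs, so I need a rat pilot. Once resting width is steady, I will interleave brushing and blank trials in normal-diet animals and proceed only if brushing clearly wins. Those traces will also set my peak window and trial spacing.

Then I will average trials in size-matched arterioles and take 100 × (peak − baseline) / baseline, recording resting width and timing alongside. None of this will establish awake coupling.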